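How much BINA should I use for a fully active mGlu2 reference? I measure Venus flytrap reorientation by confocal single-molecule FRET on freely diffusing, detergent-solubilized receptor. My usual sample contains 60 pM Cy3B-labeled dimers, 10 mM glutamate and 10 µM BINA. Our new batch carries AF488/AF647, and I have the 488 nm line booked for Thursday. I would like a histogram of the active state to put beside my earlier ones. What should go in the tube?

Best answer: Most people would keep 10 µM, but BINA adds fluorescent background at 488 nm, and that dose can obscure your bursts. Use 1 µM BINA with your 10 mM glutamate. This should leave bursts distinguishable while still fully reorienting the domains. Subtracting background afterward cannot restore bursts you never detected. The evidence is qualitative and comes from one setup, so record protein-free blanks with and without BINA at your working power. You can also confirm on your Cy3B reorientation sensor that both doses give the same active fraction.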